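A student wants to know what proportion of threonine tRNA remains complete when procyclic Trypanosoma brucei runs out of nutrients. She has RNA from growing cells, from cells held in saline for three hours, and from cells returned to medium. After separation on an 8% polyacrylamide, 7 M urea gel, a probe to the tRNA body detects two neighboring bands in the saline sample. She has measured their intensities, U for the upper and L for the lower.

Start with what sets a band's position. Mobility depends on both length and shape, and stable tRNA hairpins can survive in urea. Starvation removes the 3′ CCA tail, which changes length by only about 4%, so a modest change in shape could outweigh it. Position alone therefore cannot identify either band.

For this tRNA on this gel, the tailless form actually runs above the intact form. Folding is a plausible explanation, but it is unproven.

An assignment must then rest on what defines the two molecules, their 3′ ends. Deacylate the RNA to free those ends, and ligate an adapter using a splint that requires the complete tail. Only intact tRNA can react, so the band depleted by ligation is the intact one. Here that should be the lower band.

If the upper band is trimmed, it should also fade on refeeding and rise together with tailless sequencing reads. Once all three observations agree, it follows that

trimmed fraction = U / (U + L).

The complete proportion is L / (U + L). Assigning by length would exchange these two answers.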